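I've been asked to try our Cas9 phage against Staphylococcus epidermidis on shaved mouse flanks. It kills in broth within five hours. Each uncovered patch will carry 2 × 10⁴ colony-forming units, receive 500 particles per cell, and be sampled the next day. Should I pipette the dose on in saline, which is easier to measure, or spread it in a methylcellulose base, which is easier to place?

Those five hours bother me. This agent supplies instructions, and the cell has to build what kills it. Anything that works that way depends on the cell staying active well after delivery, and a cell on a drying surface probably doesn't.

My bacteria must make Cas9 and its guide, but a drop of saline will last perhaps 15 minutes. The phage could attach, inject and still leave the counts unchanged, and I would blame a good construct.

With S. aureus on intact mouse skin, Cas9 phage in plain liquid can give no detectable killing even at this dose, whereas in hydrogel it kills. The evidence is thin, and better contact might explain it, so for my species this is a suspicion to test.

I'll take the methylcellulose, made up as a sterile, preservative-free hydrogel, once I've confirmed that it harms neither phage nor bacteria. Each patch gets 10 µL at 10⁹ particles/mL in 40 µL of gel, left wet, with non-targeting phage prepared identically. A pilot that includes both phages in saline should show whether the vehicle matters. If the gel dries before five hours, I'll use more in every group.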